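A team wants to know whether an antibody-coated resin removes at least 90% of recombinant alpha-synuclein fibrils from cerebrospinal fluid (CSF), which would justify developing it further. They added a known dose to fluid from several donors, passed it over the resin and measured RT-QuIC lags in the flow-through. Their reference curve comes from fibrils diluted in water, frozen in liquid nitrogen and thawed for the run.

Removal equals 1 − C/C₀, where C₀ is the known input, so everything depends on the residual concentration C.

Suppose fibril mass grows exponentially to a detection threshold. Each tenfold dilution then adds a constant delay b, giving lag = a − b × log10(C). A sample shifted by Δt relative to the standards therefore reads as apparent/true concentration = 10^(−Δt/b).

Freezing contributes to Δt. One cycle can markedly accelerate water dilutions, and five go further, whereas CSF dilutions seem unchanged. If standards gain b hours, residuals read tenfold low, and a true removal of 50% looks like 95%. Weak standards gain most, which also changes the slope, so subtracting a constant fails.

CSF contributes too, with a sign that varies between laboratories and a size that varies between donors.

To minimise both terms, dilute single-use concentrate freshly into each donor's seed-negative CSF, fit the straight region and remeasure the flow-through. Compare one common dose across donors and water to reveal the spread, treating cross-donor quantities as approximate. The freezing effect has had little independent checking, so compare slopes after zero, one and five cycles in each diluent.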